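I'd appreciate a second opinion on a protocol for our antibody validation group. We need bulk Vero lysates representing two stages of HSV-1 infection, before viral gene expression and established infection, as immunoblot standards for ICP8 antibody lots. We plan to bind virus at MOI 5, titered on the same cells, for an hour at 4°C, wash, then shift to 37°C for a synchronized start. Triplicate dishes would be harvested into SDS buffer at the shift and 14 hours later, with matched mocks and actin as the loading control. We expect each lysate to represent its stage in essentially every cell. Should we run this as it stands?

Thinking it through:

Does MOI 5 reach essentially every cell? With random infection, it leaves under one percent uninfected. That calculation needs a titer that applies to the cells being used. Yours comes from the same Vero cells, which are highly permissive.

Could cold binding lower the effective dose? It could, since titers usually involve warm adsorption. But even half the dose would infect about 92 percent of cells. Vero cells also make no type I interferon, so the remainder should stay open to progeny virus. A few lagging cells would barely change a bulk blot.

Is the first harvest really before viral gene expression? I expect so. At 4°C the virus attaches, but entry is largely blocked. Lysis at the shift leaves no time for transcription and translation. Could the inoculum itself supply ICP8? That would worry me for an abundant capsid or tegument protein. ICP8 is a DNA replication protein and is not a major virion component. A crude stock may carry some from cell debris, but washing should leave little.

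Is 14 hours too late for an early protein? No, ICP8 accumulates and remains plentiful after its synthesis peaks. The cells may be rounded by then, but most should still be attached. Will host shutoff spoil the actin control? It cuts new actin synthesis, but the existing protein is long-lived. That should be adequate for such a large contrast in ICP8. The matched mocks will expose cross-reacting host bands.

I am fairly confident that you will see little or no ICP8 at the shift and a strong band at 14 hours. Run the protocol as it stands.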